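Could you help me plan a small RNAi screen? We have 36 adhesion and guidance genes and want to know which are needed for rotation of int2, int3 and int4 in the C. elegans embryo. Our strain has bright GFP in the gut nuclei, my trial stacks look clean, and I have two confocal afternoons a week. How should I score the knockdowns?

Most people would screen for dorsal/ventral nuclear pairs and then recheck the hits. That loses mutants, because nuclei can reach those positions in cells that remain left and right, making nearly complete failure look mild.

Screen with an intestinal membrane reporter from the outset, plus a general membrane label in another colour to locate the midlines. Reslice each ring transversely at about 395–440 minutes. Count rotation only when both cell boundaries have left the midlines in the same rotational direction, leaving dorsal and ventral cells. Track left/right identity from before 340 minutes to catch reversals.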